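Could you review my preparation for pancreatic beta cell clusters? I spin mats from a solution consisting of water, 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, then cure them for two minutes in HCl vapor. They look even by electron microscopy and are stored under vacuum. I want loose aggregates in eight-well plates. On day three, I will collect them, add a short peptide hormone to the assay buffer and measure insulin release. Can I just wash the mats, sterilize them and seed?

Yes, ordinary washing suits this experiment.

The choice of first bath becomes critical when a short adhesion peptide has been blended into these fibers. Acid curing does not hold it in, so water or medium extracts it and the adhesion benefit goes too. Those mats must go directly into 1 M NaOH for 12 hours before any wash. Your spinning solution contains no peptide, and your hormone reaches the cells after collection. There is nothing to retain, and alkali alone could alter the weak adhesion that favors your clusters.

I would proceed as follows.

1. Keep the cured mats dry until needed, then rinse them in several generous changes of sterile water or buffer to remove acid and soluble residues.
2. Change to culture medium. Keep replacing it until its pH after standing with the mats matches fresh medium kept under the same conditions.
3. Incubate a spare washed mat in medium and test that extract on your cells alongside untreated medium. If viability falls, wash further, consider a glycine quench for residual aldehyde, and test again.
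4. Mount the mats and expose them to ultraviolet light for 12 hours. Reserve a cell-free well to watch for contamination.
5. Equilibrate them in medium for 6 hours at 37 °C.
6. Add 30,000 to 100,000 cells in 500 µL per well. Try several densities in that range to find the cluster size you want.
7. Inspect daily and change medium slowly at the well's edge. Cells hold only weakly to plain PVA, so clusters are easy to aspirate accidentally.
8. On day three, collect them with a wide-bore tip. Compare hormone with vehicle at both low and high glucose, and normalize insulin release to DNA or total insulin content.

Keep cluster sizes similar between groups, since size affects oxygen supply and secretion.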